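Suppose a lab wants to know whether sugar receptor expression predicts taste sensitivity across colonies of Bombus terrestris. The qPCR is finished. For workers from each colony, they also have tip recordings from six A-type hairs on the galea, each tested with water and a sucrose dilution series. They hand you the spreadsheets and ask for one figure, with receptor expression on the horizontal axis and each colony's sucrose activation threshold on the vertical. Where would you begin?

Calculate every colony's threshold from hairs 1–3 alone, counting from the tip, before you plot anything.

Here is why. Plain water drives more firing in hairs 4–6, and spike sorting cannot separate it from the main sugar neuron's output. Ignore it, and you mistake a water response for sensitivity to sugar. So why not subtract it? Because solutes turn it down. Even lactose, which does not excite the sugar neuron, shuts it off above about 10 mM. If sucrose acts similarly, sugar spikes are arriving while water spikes are leaving, and the total may hardly move. Adding position to your model only shifts each hair by a fixed amount, so that fails too. Colonies could then differ on your figure merely because their water responses differ.

The positional pattern has little replication, so confirm it in the blanks first. Then, within each colony, test concentrations against water, with random effects for bee and hair within bee and a multiplicity correction. Plot the lowest concentration that significantly exceeds water, and mark the step beneath it.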